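An immunologist would naturally take helper T cells bearing both CD25 and CD127 to be conventional cells, as most are in blood. Inside breast tumors they can resemble regulatory cells, possibly through conversion, and their clones get booked to the wrong lineage. An identification rule can admit different cells when its surroundings change.

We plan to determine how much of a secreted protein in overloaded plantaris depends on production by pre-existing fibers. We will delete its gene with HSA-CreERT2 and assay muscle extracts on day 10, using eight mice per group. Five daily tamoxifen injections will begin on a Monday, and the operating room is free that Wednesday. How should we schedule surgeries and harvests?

Taking that slot would have a selection rule operating while the tissue changes, and so possibly admitting newcomers.

- The surface profile matches the HSA promoter.
- Blood matches resting muscle.
- The tumor matches overloaded muscle with drug still present.
- The misfiled T cells match differentiating satellite cell progeny.

Any protein lost from those progeny would be attributed to existing fibers, overstating their share.

HSA-CreERT2 is dependably fiber-specific only with satellite cells at rest. Tamoxifen during overload seems to delete in their progeny too, probably before fusion. Book surgery two weeks after the final injection and harvest ten days later, without top-up doses. Reserve sections to measure fusion-restored expression by in situ hybridization. The effect isn't found consistently between labs, so schedule extra mice on days 3–7 to test sorted differentiating cells for recombination.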